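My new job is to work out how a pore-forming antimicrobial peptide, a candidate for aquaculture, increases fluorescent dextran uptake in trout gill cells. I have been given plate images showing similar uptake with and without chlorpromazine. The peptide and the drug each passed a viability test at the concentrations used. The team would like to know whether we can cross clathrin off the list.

I cannot cross it off yet, because nobody tested viability with both compounds present. Together they might injure membranes and admit dextran, hiding a real block. Whether gill cells behave this way is an open question. I will run vehicle, each compound and the pair at this and several lower peptide doses, scoring propidium iodide entry during uptake. I will judge inhibition only where uptake is still stimulated, fewer than about 5% of cells stain, and chlorpromazine adds no damage. If no dose qualifies, I will replace the drug.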